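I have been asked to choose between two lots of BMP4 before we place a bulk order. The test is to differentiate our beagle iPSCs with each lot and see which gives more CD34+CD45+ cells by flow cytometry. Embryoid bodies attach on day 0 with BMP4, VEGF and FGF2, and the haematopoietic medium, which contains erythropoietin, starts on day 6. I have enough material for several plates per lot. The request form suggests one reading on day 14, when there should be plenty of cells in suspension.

Double-positive cells are short-lived in these dog cultures, appearing around days 6–7 and sometimes vanishing by day 9. On day 14, I could find almost none with either lot and wrongly call them equivalent. The plentiful floating cells would probably be mostly erythroid.

I will therefore centre the test on day 7, even though the new cytokines will have had only a day to act. Counting from plating, I will set aside replicate wells for each lot on every day from 5 to 9. I need daily readings because one lot might shift the peak, which a single reading could mistake for a change in output. Also, the expected timing comes from one protocol and apparently one line, so I must confirm it in ours.

I will retain floating cells at the day 6 change and stain floating and adherent fractions separately. For each, yield is viable cells multiplied by the double-positive fraction among live single cells. I will add the two yields per well and compare the lots' curves across independent differentiations before recommending either.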